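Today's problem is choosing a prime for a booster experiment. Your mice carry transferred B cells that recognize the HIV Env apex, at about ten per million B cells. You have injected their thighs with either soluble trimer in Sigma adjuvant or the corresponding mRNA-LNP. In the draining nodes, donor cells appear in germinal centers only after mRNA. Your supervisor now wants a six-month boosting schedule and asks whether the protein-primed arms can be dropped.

Before you drop them, give that protein intraperitoneally. This formulation can barely prime rare precursors from muscle, yet work at the same dose in the peritoneum, so your evenhanded design may have produced a false negative. Inject 10 μg with adjuvant, and count epitope-specific donor cells in splenic germinal centers on days 8 and 13. Keep a thigh-injected protein group as your route control. If the spleen responds, you have a protein prime to build your schedule on. The evidence covers just one trimer and adjuvant in mice, which is why you check yours first.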